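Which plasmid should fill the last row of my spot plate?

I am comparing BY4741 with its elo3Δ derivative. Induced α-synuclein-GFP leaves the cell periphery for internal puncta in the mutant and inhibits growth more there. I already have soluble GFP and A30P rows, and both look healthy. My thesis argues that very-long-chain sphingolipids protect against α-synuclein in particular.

Most people would choose empty vector, but it would be a third control that scarcely loads membrane trafficking. Use GFP carrying Ste18's final nine residues at its C terminus. Losing ELO3 can shift even inert, membrane-anchored GFP into puncta and slightly impair growth, while soluble GFP stays diffuse.

Match vector, promoter and abundance, and check that it harmlessly outlines wild-type cells. Image both backgrounds, then divide mutant growth by wild-type growth for each plasmid. Expect shared mislocalization. Your argument must rest on any additional growth loss with α-synuclein.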